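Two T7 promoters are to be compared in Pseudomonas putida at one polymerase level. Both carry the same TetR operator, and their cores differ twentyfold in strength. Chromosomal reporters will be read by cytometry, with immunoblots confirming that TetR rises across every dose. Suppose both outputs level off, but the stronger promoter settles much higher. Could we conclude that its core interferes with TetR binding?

A saturated induction system is the obvious suspect, but the blots exclude it.

The inference assumes that a properly disabled part does nothing. Such parts often keep working a little, and abundance makes that little count. A many-copy plasmid built for T7 polymerase can yield useful protein in E. coli lacking that enzyme, possibly because the host's polymerase reads it.

Here a strong core could amplify whatever escapes TetR. A higher plateau might then accompany perfectly normal binding, and a sound promoter would be needlessly redesigned.

In E. coli, repressed T7 promoters retain a leak that more repressor cannot abolish. It is proportional to drive x, the polymerase level divided by the core's activation constant. In Pseudomonas this is a suspicion to test. Measure both promoters without polymerase, then titrate polymerase without TetR to obtain each x and fit

G = β + αx^m/[1 + x^m + (R/K_R)^n] + δx,

where β is background, α the maximum and R the repressor level. Leave the exponent m free. One TetR curve supplies K_R, n and the operator's δ = (floor − β)/x. Measure both floors at a second polymerase level too. If all four, less background, lie on one line through the origin against x, drive explains the difference without any binding defect.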